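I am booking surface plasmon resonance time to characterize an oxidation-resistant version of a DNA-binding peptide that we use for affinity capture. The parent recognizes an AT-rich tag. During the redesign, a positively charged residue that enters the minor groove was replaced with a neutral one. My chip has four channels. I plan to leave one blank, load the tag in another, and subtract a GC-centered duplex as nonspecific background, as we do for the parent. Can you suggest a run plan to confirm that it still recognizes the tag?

Use the blank channel as your reference, and treat the GC-centered duplex as a possible target. The charged residue may have done two jobs, holding the peptide in the electronegative AT groove and keeping it off sites with protruding guanine amino groups. With both gone, the peptide could prefer your background duplex. Subtracting that channel would then produce a negative trace that you might dismiss as an artifact.

Load the other three channels with matched single-site duplexes carrying the native center, one central GC pair and two central GC pairs. The double change matters because a single one may be tolerated. Inject concentration series of both peptides in identical buffer, subtract the blank channel and buffer injections, and fit an affinity for each duplex. Include concentrations well below saturation, where preferences show most clearly.

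Compare the order of affinities within each peptide, and call their specificity equivalent only if they favor and reject the same sites. Reversal here is an extrapolation from scant crosslinker evidence, but this layout checks it directly.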